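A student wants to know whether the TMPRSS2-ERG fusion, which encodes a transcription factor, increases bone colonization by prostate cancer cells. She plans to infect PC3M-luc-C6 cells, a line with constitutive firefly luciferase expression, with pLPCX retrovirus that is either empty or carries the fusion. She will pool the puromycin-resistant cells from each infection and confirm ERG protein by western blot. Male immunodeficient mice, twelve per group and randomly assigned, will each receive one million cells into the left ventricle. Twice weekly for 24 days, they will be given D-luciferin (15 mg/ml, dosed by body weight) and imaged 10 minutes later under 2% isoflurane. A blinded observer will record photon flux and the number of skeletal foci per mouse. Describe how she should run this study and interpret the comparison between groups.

She should run the study as planned and read more skeletal foci and faster-rising flux in the fusion group as increased bone colonization. She should inject equally viable cells in mixed group order, image immediately to confirm body-wide distribution, and exclude missed injections by a preset rule. With the mouse as the unit, she can compare foci using a count model and log skeletal flux using a repeated-measures model. More foci suggest more successful seeding or early outgrowth, while steeper flux curves suggest faster expansion. Similar groups would mean no detectable effect within 24 days.

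Could a transcription factor simply make each cell brighter? Both pools come from one luciferase clone and undergo the same infection and selection, and pooling averages out insertion effects. ERG would therefore have to alter the constitutive reporter substantially, which there is no particular reason to expect. A fixed brightness difference would also appear in the injection-day images and shift the log curves without changing their slopes. Curves that start together and then separate reflect tumour burden.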